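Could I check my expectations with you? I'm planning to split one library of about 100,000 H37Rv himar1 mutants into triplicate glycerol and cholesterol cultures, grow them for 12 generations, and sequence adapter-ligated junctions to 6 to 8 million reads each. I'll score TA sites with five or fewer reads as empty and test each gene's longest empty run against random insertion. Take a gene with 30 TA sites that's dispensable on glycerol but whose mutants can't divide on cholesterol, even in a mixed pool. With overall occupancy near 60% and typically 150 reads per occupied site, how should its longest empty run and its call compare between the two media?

The most plausible route to a wrong call with healthy-looking libraries is that mutants which stop dividing still contain DNA. Sequencing counts their junctions whether or not they grow, so the sites only become empty if the rest of the pool outgrows them enough. Here, 12 generations dilutes them about 4,096-fold, taking a typical site from 150 reads to roughly 0.04. Even a site starting at ten times that abundance would average under one read. A typical mutant would need about seven doublings on stored nutrients or carried-over carbon to exceed your cutoff, and one or two residual divisions come nowhere near that.

Another route is a region that resists transposition and looks essential in every replicate. Himar1 does disfavour some TA contexts, but those sites are generally scattered, and a run approaching 30 would need nearly the whole gene to be refractory. Both media also receive the same library, so such a gap would show up on glycerol too. It could not create a cholesterol-specific gap.

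Stray reads could split a true empty run, but your five-read threshold should absorb ordinary background. Apply it per library, or scale it if you pool replicates. Tolerated insertions at the very ends of the gene might trim the run by a few sites without changing the call.

On glycerol, you should therefore see about 18 of the 30 sites occupied and a longest empty run of roughly three or four, giving a non-essential call. On cholesterol, expect all or nearly all 30 sites to be empty. At 60% occupancy, the chance of 30 empty sites under random insertion is 0.4 to the thirtieth power, about one in a trillion, which easily survives genome-wide correction. The gene should be called required on cholesterol and dispensable on glycerol.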